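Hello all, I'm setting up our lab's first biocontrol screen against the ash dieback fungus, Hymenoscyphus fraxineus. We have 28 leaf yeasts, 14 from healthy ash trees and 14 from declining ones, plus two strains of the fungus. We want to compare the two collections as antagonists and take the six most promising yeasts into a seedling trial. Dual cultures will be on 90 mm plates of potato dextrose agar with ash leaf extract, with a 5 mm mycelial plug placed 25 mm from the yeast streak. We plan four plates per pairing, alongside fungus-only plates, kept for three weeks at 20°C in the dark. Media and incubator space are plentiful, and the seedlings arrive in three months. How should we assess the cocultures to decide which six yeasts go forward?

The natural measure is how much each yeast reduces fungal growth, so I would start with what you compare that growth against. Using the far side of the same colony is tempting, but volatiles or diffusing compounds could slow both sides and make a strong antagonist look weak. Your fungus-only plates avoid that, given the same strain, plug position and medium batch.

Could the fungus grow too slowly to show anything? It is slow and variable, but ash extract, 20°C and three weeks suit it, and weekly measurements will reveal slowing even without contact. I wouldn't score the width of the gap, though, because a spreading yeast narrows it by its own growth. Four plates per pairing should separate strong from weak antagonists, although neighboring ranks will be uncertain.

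Would a high rank mean lasting harm to the fungus? Any yeast consuming the medium for three weeks might slow its neighbor, and that effect could vanish on a leaf, where yeast is sparse. You would want to know which effects persist once the yeast is gone, and fresh agar offers a direct test.

It would be economical to test only the best inhibitors, and nothing in your design warns against that. It took experiments, so far limited in scope, to suggest that inhibition is a poor guide to killing, and that killing can be confined to one fungal strain.

So record inhibition at day 21, including a known non-antagonistic yeast to show what a mere neighbor does. Then replate a 5 mm plug of mycelium from every coculture and control, taken at a consistent position clear of the yeast. Score regrowth against the controls two weeks later, separately for each strain. Five weeks fits comfortably before the seedlings arrive.

Advance yeasts that stop or greatly reduce regrowth of either strain while inhibiting the other beyond the inactive neighbor. Keep one or two of the six places for strong reversible inhibitors, since killers are not proven to protect plants better. Compare the collections on both measures, treating each yeast as one replicate.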